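## Pooled eluates read low

In at least one estuarine water, pooling the eluates from C18 and carbon extraction cartridges before drying lowers dye-assay readings for anionic, cationic and nonionic surfactants, compared with assaying each eluate and adding the results. Cationics sometimes become undetectable. Pooling halves the number of assays, but you risk reporting a class as absent when it is present.

This applies to filtered water with surfactants near the detection limit, extracted on stacked cartridges (carbon first) and eluted with acetonitrile and acetone. Elsewhere the effect is unproven, so allow for it.

## How the classes interfere

In standard mixtures, the anionic SDS masks the cationic CTAC in the disulfine blue assay, cutting readings by up to about 80%, and to below detection at fivefold excess. Even one part SDS to five parts CTAC causes a large drop. A fivefold nonionic excess also lowers cationic readings, by about 30%. CTAC inflates nonionic readings in the cobalt thiocyanate assay, by about 40% at equal concentrations. The ethyl violet anionic assay tolerates both other classes at up to fivefold excess. Other surfactants and dyes may behave differently.

C18 favours anionics and carbon favours cationics, so pooling could add to the masking. That explanation is unproven and does not account for the lower anionic and nonionic readings. Drying twice the solvent in one vial could instead lose surfactant.

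## Keep the extracts apart

Pass the water through C18, collect it, and then pass it through carbon. This takes longer but gives higher seawater readings than stacking with carbon first. Elute each cartridge with 8 mL of acetonitrile. That volume suits standards, but the full combination is unproven in seawater. Pooled estuarine extracts yield more with 4 mL of acetonitrile, then 2 mL of 1:1 acetonitrile–acetone, then 2 mL of acetone.

Dry each eluate separately and redissolve it in about 4 mL of water. Run all three assays on each, using 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics, then add the results. This guards against either cause. The higher totals are not proven more accurate, since interference remains within each extract and summing can count background twice. Treat cationic readings as lower bounds wherever anionics are present.

## Before you pool

Extract two identical sets of replicates and procedural blanks. Pool each sample's eluates before drying in one set only, and redissolve every extract in the same volume. If the blank-corrected pooled and summed results are detectable and agree for every class you need, pooling is acceptable for that water and concentration range. Otherwise, keep the eluates separate.

Until your water passes this check, do not pool.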